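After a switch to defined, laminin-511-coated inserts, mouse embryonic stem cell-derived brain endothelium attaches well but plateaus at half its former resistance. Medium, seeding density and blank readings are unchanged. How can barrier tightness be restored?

The coating is the likeliest cause. Although brain endothelium secretes laminin-511, these cells can attach well to it yet form a much looser barrier than on collagen IV and fibronectin. I would replace it with 80 µg/mL collagen IV and 20 µg/mL fibronectin, using purified or recombinant human proteins to stay defined. If you need a laminin, try laminin-211.

Coating preferences may vary by line, so run one batch in triplicate on collagen IV and fibronectin, laminin-511, laminin-211 and the old coating, if different. Feed and follow TEER daily, compare at the plateau about a week after seeding, and confirm with Lucifer yellow.

- If collagen IV and fibronectin or laminin-211 restores resistance, keep it.
- If only the old coating works, dose or coverage may be wrong. For laminin, try 0.5, 1 and 2 µg/cm² overnight at 4 °C in PBS with calcium and magnesium, never letting it dry.
- If staining shows islands lacking claudin-5 and VE-cadherin, laminin may be retaining undifferentiated or other cells that previously washed off. Preselect on collagen IV and fibronectin, or sort for CD31.
- If the old coating also fails, suspect the cell batch or any change in insert membrane, which similar blanks do not exclude.

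For a modest remaining gap, check that 10 µM retinoic acid is present at every feed, and try about 500 nM hydrocortisone after confluence if your medium lacks it. Otherwise, return to the old matrix.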